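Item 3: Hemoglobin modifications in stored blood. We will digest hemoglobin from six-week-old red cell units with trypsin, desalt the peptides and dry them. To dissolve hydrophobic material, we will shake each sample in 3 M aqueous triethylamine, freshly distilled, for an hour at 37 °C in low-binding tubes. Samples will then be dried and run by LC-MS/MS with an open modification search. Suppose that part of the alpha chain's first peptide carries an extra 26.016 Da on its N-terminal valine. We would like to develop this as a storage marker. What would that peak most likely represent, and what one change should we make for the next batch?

A gain of 26.016 Da corresponds to C2H2, the net result of adding acetaldehyde and losing water. On the N-terminal valine of VLSPADK, this fits a Schiff base or its cyclized imidazolidinone. Glycation, acetylation, carbamylation and formylation would add about 162, 42, 43 and 28 Da respectively, so none fits. The mass suggests the chemistry but does not establish when it happened.

Formation before digestion is possible. Acetaldehyde from donor alcohol intake or lipid oxidation can react with hemoglobin, and this valine is exposed in the intact protein. Yet its position is weak evidence for a storage origin, because the same amine remains available throughout preparation. Six-week-old units alone also cannot demonstrate accumulation over time.

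The solubilization step offers a more direct source. Oxidation of triethylamine produces diethylamine and acetaldehyde. Fresh distillation removes accumulated impurities but does not prevent new oxidation during an hour of warm shaking in air. At 3 M, conversion of just ten parts per million gives 30 micromolar aldehyde, comparable to a typical peptide concentration. The high pH leaves N-terminal amines unprotonated and reactive, and subsequent drying favors condensation. Desalting comes too early to help, and low-binding tubes have no bearing on this reaction.

The same shift on N-termini created by trypsin would support formation during preparation, although its absence would not clear the reagent, since sequences differ in how well they stabilize the adduct. Redistilling or shortening the incubation would leave the source in place. Removing the amine eliminates it, and this small, polar peptide does not need strong base to dissolve.

The peak most likely represents an acetaldehyde adduct formed during preparation, with triethylamine as the source. That origin is probable rather than proven, but the risk is too great to treat the peak as a storage marker now. For the next batch, replace the triethylamine with 50% LC-MS-grade acetonitrile in water containing 0.1% formic acid.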